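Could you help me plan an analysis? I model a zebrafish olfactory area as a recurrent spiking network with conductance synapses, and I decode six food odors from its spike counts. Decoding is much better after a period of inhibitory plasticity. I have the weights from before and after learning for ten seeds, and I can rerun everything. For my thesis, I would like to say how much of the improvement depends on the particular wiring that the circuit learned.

Most people would first shuffle the learned weights and see whether decoding collapses. However, plasticity both raises overall inhibition and fits it to each cell's drive. Shuffling can leave heavily driven cells under-inhibited, so decoding may fail even if stronger inhibition was all your odors required. Your key control is a never-trained random network with the trained excitation/inhibition balance.

1. Calculate the balance before and after learning as g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|). G is mean peak conductance including the weights, τ is synaptic decay time, V_rest is resting potential, and V_I and V_E are reversal potentials.

2. Draw fresh weights from the initial distribution, since drawing from the learned one amounts to another shuffle. Multiply the inhibitory weights by g_trained/g_initial, keep your odor inputs, and switch plasticity off.

3. Compare this network with the trained one during odor delivery, using firing rates, interspike interval variability, pairwise correlations, and variance in the leading principal components. If their regimes differ, sweep g and choose it by those statistics.

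4. Separately, shuffle the trained weights within each connection type and inspect the same statistics for damage.

5. Freeze the initial, trained, matched, and shuffled networks, and fit each a new decoder. From held-out accuracies, calculate F = (trained − matched) / (trained − initial), with an interval across your seeds.

F is the share of the gain that balance leaves unexplained. It can be close to zero, in which case suitable dynamics suffice, however badly the shuffled network does. If the trained network beats random ones with comparable dynamics, you have support for learned wiring.

Evidence on how widely balance suffices is thin, so repeat this with more similar odors, especially if accuracy is almost perfect.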